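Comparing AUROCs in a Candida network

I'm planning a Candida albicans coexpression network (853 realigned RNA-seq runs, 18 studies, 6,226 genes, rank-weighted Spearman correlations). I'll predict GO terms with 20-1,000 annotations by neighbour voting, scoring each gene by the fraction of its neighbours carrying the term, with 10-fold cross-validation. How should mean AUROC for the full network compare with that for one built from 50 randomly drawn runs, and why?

I'll begin with how well each edge is estimated. For a weak correlation, the standard error is roughly 0.14 with 50 independent runs and 0.03 with 853. Replicates within studies make the real gain smaller, but the full network should still order neighbours more reliably.

What else differs besides size? My first thought is condition coverage. Fifty runs drawn from the whole pool will probably touch most of the larger studies, so they should retain the dominant programmes, such as growth, ribosome biogenesis and stress. They will miss some rare conditions, but that is part of the real cost of having less data. Study effects enter both networks in similar proportions, and more runs from the same 18 studies won't average them away. That limits the full network's advantage without giving me a reason to expect a reversal.

I also wonder whether well-connected, heavily annotated genes inflate one AUROC more than the other. That bias needn't cancel exactly, but with the same genes, terms and folds, ranking gives both networks the same distribution of edge weights, and dividing by total neighbour weight removes the direct advantage of hubs. Any remainder seems too small to offset the cleaner correlations.

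So I expect the full network to have the higher mean AUROC, with the 50-run network still clearly above 0.5. My rough estimate of the gap is a few hundredths, perhaps approaching 0.1. It should be modest for seventeen times the data because voting averages over many noisy edges and strong modules emerge early, leaving extra runs mainly to improve weaker and condition-specific relationships.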